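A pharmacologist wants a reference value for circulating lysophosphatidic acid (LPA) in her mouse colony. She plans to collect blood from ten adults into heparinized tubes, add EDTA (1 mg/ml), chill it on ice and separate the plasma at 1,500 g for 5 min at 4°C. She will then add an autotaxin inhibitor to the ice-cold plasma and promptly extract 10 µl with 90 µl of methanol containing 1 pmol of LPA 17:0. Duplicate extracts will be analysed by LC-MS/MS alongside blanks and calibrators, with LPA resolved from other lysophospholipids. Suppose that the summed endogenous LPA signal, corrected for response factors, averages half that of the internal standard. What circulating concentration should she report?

Half the signal of a 1 pmol standard means 0.5 pmol in 10 µl, or 50 nM. Before calling that a circulating value, I need to ask whether handling creates or destroys tens of nanomolar LPA.

My first concern is the interval before the inhibitor goes in. Autotaxin makes LPA from abundant lysophosphatidylcholine, while blood cell phosphatases degrade it, and in warm samples minutes would matter. Here ice slows both processes, and EDTA also inhibits the metal-dependent autotaxin. Spinning removes the cells, and the inhibitor then protects the plasma. With prompt chilling, I expect little net change.

Next I wonder about platelets. Heparin, tube surfaces and cold can encourage their activation, and a short spin leaves some behind. However, EDTA removes the calcium needed for clotting and aggregation, and most platelet-associated LPA production still requires autotaxin to convert released precursors. Heparin also releases lipases from vessel walls when injected, but it cannot do that in a tube. I don't see enough remaining activity to account for much of the 50 nM.

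Finally, could extraction or measurement distort the ratio? Nine volumes of methanol precipitate proteins and release albumin-bound LPA, without the strong acid that can generate LPA from other lysophospholipids. Losses to plastic or the pellet should be largely shared by the internal standard. Lysophosphatidylcholine can fragment into apparent LPA in the ion source, but her chromatography separates them. Any endogenous LPA 17:0 would have to reach about 10 nM to shift the result by roughly 10%, which is unlikely for such a minor species.

I would report approximately 50 nM (0.05 µM) total plasma LPA, specifying the species summed, the collection method and the spread across the ten mice. No further tenfold dilution correction is needed, because the internal standard ratio already gives the amount in the original 10 µl.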